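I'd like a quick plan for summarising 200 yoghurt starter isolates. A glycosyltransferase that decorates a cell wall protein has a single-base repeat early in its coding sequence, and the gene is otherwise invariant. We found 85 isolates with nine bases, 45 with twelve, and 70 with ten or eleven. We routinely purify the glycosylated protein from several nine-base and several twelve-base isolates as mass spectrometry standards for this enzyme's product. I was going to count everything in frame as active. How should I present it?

Count them as you intended, and report 130/200, or 65%, as predicted active.

An intact frame can mislead when a repeat length adds or removes amino acids relative to a working enzyme and nobody has tested the altered protein. In that case, the length should stay unresolved until it is assayed. Here, your standards come from both nine-base and twelve-base isolates, so you already know that both versions make the product. They are the only in-frame lengths in the collection.

1. Score the 85 nine-base isolates and the 45 twelve-base isolates ON.
2. Score the 70 isolates with ten or eleven bases OFF, since these lengths shift the frame early in the gene.
3. Present a table of length, isolate count, reading frame and predicted function, with the single figure of 65% beneath it.
4. Cite your existing mass spectrometry records as support for the two active lengths.

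Describe the total as a prediction from genotype. You can write it up with the data already in hand.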